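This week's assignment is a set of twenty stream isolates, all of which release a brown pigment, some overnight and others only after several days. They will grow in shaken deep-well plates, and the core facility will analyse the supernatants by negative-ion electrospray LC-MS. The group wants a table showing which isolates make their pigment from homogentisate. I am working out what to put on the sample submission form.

I must harvest each isolate when its own well first turns faintly brown. Collecting the whole plate on the final day would be easier, but free homogentisate can all but vanish while a culture is still getting darker. The early isolates would be especially likely to score as false negatives, and a mass spectrometer cannot recover a molecule that has already become polymer.

I will use a pilot plate to find each onset, reading filtered supernatants at 400 nm. From replicate wells, I will then collect at first colour and up to 12 h before and after it. I will pellet the cells, add 100 µL of glacial acetic acid per mL of supernatant, spin again and hold everything at −20°C for one submission.

The facility should look for m/z 167 at the retention time of a homogentisate standard. An L-DOPA signal at m/z 196 would not by itself assign a pathway. The narrow window is known mostly from one Aeromonas strain, so I will check each isolate's series and resample negatives earlier.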